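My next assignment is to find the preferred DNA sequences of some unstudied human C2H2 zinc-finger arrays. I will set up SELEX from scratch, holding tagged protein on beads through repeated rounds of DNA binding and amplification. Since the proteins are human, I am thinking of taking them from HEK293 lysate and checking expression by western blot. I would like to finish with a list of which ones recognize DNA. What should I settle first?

I should begin by ordering wheat germ extract. Human C2H2 arrays made in it give motifs in bead SELEX roughly one time in two. With HEK293 lysate or E. coli-based translation, the figure is below one in five, so my original plan would leave real binders looking inactive. A blot would not warn me, since unsuccessful preparations often look perfectly good.

I will express N-terminal eGFP fusions in TNT SP6 high-yield wheat germ extract, budgeting 5 µL per selection per cycle, and capture them on anti-GFP beads. I will count a protein as a success when its motif reproduces, ideally with support from a second assay.

My benchmate asks, "Can you be sure that will work for yours?"

No, I expect about half to stay blank. The advantage may also owe something, or everything, to constructs, beads and washes. It is still the best-supported starting point, so I will use wheat germ first, retry blanks in lysate and mark any that fail twice as unresolved.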